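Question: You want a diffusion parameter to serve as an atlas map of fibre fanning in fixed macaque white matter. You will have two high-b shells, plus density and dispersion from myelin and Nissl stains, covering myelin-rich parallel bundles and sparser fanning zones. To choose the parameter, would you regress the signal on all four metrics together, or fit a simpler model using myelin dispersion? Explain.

Model answer: The candidates compete on a score that responds to more than the property sought, so a wrong one can win on an incidental trait. When an infrared image is located on a stained slide by mutual information, a window mixing glass and tissue can beat the true position, because even tissue lying on glass counts as agreement.

The incidental trait here is low density in fanning zones. It adds a slight spherical mean shift, which dispersion cannot produce. The simpler model would therefore favour extra-axonal space replacing axons, and the atlas would label a density map as fanning.

I would fit all four centred metrics together, with an intercept, and score candidates on the adjusted myelin dispersion slopes. Before adopting orientation dispersion, I would confirm that both shells' means stay effectively unchanged.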